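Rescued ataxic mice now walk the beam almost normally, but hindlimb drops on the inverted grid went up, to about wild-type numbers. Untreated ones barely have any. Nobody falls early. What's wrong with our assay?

Probably nothing, except counting hindlimb drops as faults. Healthy mice climb around and sometimes hang by their forepaws, while ataxic mice keep their hindpaws attached and pause, probably because they cannot spare the support. A return to wild-type numbers, together with the beam result, fits a real rescue.

To check this:

1. Rescore the videos blind, counting hindlimb releases (hindpaws off, forepaws holding) separately from missed grasps and grip loss causing a fall. If you have no video, film 120 seconds per mouse with all four paws visible.
2. Count and time pauses, starting with a 1 second minimum because many are brief. I'd expect more in untreated mice. If hang times differ, divide counts and immobile time by time spent hanging.
3. Reading releases as better function is provisional, so check their Spearman correlation with beam slips within each group. If they accompany more slips or earlier falls, reconsider them as failures.

The lack of early falls is unsurprising, because hanging mainly tests strength, which ataxic mice can retain.

Express missed grasps per step, setting a minimum beforehand, perhaps 20 steps, and report mice below it as immobile rather than error-free. Grid movement also reflects fatigue and exploration, so report it as its own outcome. Keep the beam as your main coordination measure, and add a horizontal ladder or footprint analysis, where every mouse must cover the same distance.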